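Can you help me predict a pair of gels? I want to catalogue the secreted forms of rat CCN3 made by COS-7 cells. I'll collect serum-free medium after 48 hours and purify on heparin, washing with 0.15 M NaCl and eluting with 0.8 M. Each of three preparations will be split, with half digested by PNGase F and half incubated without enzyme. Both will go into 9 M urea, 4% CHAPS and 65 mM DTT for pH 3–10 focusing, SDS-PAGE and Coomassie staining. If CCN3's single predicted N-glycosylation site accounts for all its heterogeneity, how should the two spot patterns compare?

Let's draw the untreated gel first. Different glycans at one site give different masses, and each sialic acid adds a negative charge. We therefore expect a train of spots, generally rising in apparent mass towards the acidic end.

Now, what differs between our halves besides the sugar? PNGase F converts each glycosylated asparagine to aspartate, so its product has one more negative charge than CCN3 that was never glycosylated. That change does not cancel against the mock incubation. If the site is almost fully occupied, we still get one spot. If a substantial fraction was unoccupied, we get two at the same mass, one charge apart. The untreated gel tells us which to expect, because that fraction would already appear at the lower mass. The enzyme itself, at about 35 kDa, may also stain near CCN3 in the digested half alone, so we should locate it with an enzyme-only gel.

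Could heparin-binding host proteins confuse us? Some will survive a 0.15 M wash, but they would have to be abundant and lie close to CCN3 to obscure its pattern. With overexpressed protein and Coomassie staining, they should mostly be separate or minor spots, which a blot or mass spectrometry can identify.

We also share handling between the halves, but shared artefacts would remain visible on both gels. CCN3 is rich in cysteine, so reoxidation during focusing could leave streaks even after complete digestion. Reducing and alkylating, desalting the eluate and keeping the urea unheated should keep such artefacts small.

Under your hypothesis, with complete digestion, the untreated train should collapse to one dominant spot a few kilodaltons lower. It should be more basic than the multiply sialylated forms and about one charge more acidic than never-glycosylated CCN3. Any unoccupied fraction will remain as a neighbouring spot on its basic side, which is still consistent with that single site explaining everything.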